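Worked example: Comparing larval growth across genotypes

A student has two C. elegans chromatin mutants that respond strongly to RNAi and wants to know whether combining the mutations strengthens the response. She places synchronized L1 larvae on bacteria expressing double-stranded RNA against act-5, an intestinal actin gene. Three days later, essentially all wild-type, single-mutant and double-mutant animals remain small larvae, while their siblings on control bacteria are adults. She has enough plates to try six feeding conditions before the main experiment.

The spacing of a pilot should reflect the strength of the clone. A clone that largely spares wild type may barely push a hypersensitive mutant past the threshold for arrest, and its useful dilutions can all lie between full and half strength. This student's clone arrests wild type completely. Her sensitive strains probably receive much more than they need, and an ordinary logarithmic series is the efficient way to find out how much more.

She should therefore dilute the RNAi culture in threefold steps with density-matched empty-vector culture, giving about 100%, 33%, 11%, 4%, 1.2% and 0.4%. After scoring the single mutants, she can subdivide the interval in which arrest falls away. The working dose is the strongest that arrests roughly 5–20% of the more sensitive single, leaving ample room for an increase.

All genotypes are then tested together on one plate batch, each with a vector-only control. Greater arrest in the double than in either parent indicates enhancement, which should be confirmed with an inherently weak clone. It supports separate pathways only if both alleles are null.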